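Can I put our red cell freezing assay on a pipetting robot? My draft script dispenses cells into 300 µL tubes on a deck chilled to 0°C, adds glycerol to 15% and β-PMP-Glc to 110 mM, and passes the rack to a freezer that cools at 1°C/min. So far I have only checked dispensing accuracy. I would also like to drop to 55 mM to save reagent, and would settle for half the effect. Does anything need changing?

Chilling the deck is standard practice, but here it can make the additive worse than useless. Expect 10–20 percentage points fewer intact cells than with glycerol alone if exposure is cold or omitted. Program a 10-minute room-temperature pause before cooling, and stagger racks so that all wait equally. That should put you about as far above the control. Keep 110 mM, because 55 mM can also do worse than no additive. This timing rests on limited evidence, so verify it on your robot at 0, 5, 10 and 30 minutes, chilled and unchilled, against identically handled glycerol-only tubes.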